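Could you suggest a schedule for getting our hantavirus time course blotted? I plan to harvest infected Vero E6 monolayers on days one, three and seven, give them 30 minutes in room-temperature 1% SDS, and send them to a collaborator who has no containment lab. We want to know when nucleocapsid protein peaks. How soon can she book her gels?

Validate inactivation on infected cells before setting a date. These monolayers can stay infectious in unheated SDS, even if it inactivates free virus. Start instead with 30 minutes in 0.5% NP-40 substitute, which can leave no detectable virus where SDS fails, and check that it suits her blots.

Treat your heaviest infected sample in triplicate, remove the detergent, culture, and passage negatives. No replicate may yield virus, while PBS-treated infected cells and spiked, processed uninfected lysate both must. Allow over two weeks, and book the gels once that exact protocol has passed and has biosafety approval.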